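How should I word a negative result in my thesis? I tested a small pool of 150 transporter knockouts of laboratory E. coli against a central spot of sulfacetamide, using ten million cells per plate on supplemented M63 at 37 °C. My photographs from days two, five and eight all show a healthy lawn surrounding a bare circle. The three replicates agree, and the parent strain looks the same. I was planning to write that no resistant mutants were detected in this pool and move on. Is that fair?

Yes, that is fair, and you can move on.

An empty sulfonamide zone is inconclusive when the last observation is at around 48 hours. Mutants that resist these drugs may still be slowed enough to remain invisible for days after the lawn has filled in, which is why such plates are scored at a week. Your final photograph is from day eight, so you have covered that period. With only 150 strains, an evenly mixed pool also puts over a thousand cells of each in the selective band near the zone edge.

You could write: "No resistant mutants were detected among 150 transporter deletions after eight days with sulfacetamide on supplemented M63 agar at 37 °C." Add the drug amount and inoculum, and show the final library and parent photographs together.

Keep the claim tied to those conditions. The assay can overlook very slight protection, and it says nothing about genes outside your pool. Those are the normal limits of a negative screen and do not call for a longer run.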